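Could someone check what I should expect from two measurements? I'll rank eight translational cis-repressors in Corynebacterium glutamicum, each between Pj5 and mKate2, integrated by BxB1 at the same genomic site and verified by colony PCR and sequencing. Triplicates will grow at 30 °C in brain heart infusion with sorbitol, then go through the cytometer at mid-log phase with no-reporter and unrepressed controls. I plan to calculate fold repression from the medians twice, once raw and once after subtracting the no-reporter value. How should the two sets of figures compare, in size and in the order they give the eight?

I'll begin with what subtraction assumes. Bacterial reporter cytometry was largely worked out in E. coli, and it relies on events being comparable cells, each carrying reporter signal plus a similar background. Corynebacterium glutamicum often forms V-shaped pairs and small clumps, so an event may contain more than one cell. That would distort the comparison only if clumping differed appreciably between strains, which seems unlikely with the same host, growth phase and scatter gate. Rich medium adds some fluorescence, but this is usually modest in the far red, and aerated cultures at 30 °C should let mKate2 mature comparably in all strains.

Could neighbouring sequence change how the repressors fold? It could, and that might matter on moving them to another gene. Here, however, both calculations use the same measurements of the same constructs, so context cannot make the two rankings disagree.

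If I call the unrepressed median U, the repressed median R and the background B, I am comparing U/R with (U − B)/(R − B). Whenever R lies between B and U, the second is larger, and the gap grows as R approaches B. With illustrative values of 1,000 for U and 10 for B, an R of 100 gives 10-fold raw and 11-fold corrected, while an R of 20 gives 50-fold and 99-fold. Both ratios rise steadily as R falls, so shared values of U and B preserve the order.

I therefore expect the same ranking from both calculations, with larger and more widely spread figures after subtraction, especially for the strongest repressors. The raw figures will be compressed beneath a ceiling of about U/B. I would report the corrected values, giving any construct indistinguishable from the no-reporter control as a lower bound and treating such constructs as tied.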